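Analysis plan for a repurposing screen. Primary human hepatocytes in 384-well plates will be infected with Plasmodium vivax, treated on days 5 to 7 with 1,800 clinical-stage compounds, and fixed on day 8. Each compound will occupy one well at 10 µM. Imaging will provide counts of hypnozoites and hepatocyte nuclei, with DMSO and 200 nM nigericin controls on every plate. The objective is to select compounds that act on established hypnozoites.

Inhibition will be calculated as 100 × (DMSO − test)/(DMSO − nigericin). Wells will be classified by host condition first.

Compounds that remove roughly 20% or more of host nuclei will be recorded as unresolved and retested at 1 and 0.1 µM, regardless of hypnozoite count. Damaged parasites are counted until cleared, and clearance appears to require healthy hepatocytes. Ranking on inhibition alone could therefore discard a selective compound screened at a toxic dose. Among the remaining compounds, those exceeding 75% inhibition will advance.

Candidates from both routes will receive twelve threefold dilutions from 50 µM in duplicate, with nuclei recounted. We will report the concentration causing 20% nuclei loss, or a bound. Points showing both toxicity and rising parasite counts will be plotted but omitted from sigmoid fits. Confirmation will require reproducible inhibition without nuclei loss, since even mild toxicity can reduce counts nonspecifically.

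We expect most toxic compounds to be nonselective. Because the yield of such retesting is unknown, we will report it separately.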